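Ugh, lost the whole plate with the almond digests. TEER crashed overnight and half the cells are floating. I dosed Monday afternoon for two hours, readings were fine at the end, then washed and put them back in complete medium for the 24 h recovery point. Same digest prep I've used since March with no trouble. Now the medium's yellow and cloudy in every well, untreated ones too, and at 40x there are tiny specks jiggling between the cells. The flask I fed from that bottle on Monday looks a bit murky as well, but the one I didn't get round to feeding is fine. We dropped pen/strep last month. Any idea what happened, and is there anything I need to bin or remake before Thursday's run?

That's almost certainly bacterial contamination from Monday's bottle of medium. The untreated wells went too, and the flask you fed is turning while the unfed one is fine, which clears the almond digests. Dropping pen/strep probably just let it show.

Bleach or autoclave the plate, the murky flask and that bottle, and bin the wash buffer and any opened aliquots you used on Monday. Quarantine anything else fed from it, especially Thursday's inserts. If they had that medium, I'd write them off, because antibiotics won't give you a trustworthy barrier. Clean the hood, aspirator line, pipettes, incubator shelf and water tray, and change the water bath. Disinfect the TEER electrodes according to the maker's instructions, usually up to 15 minutes in 70% ethanol followed by a sterile rinse, as they could carry it to the next plate.

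Make fresh medium from an unopened bottle with new serum and supplement aliquots. Today, put a few mL in a sterile tube at 37 °C, alongside a sample of the old medium taken before you bin it and any shared supplements diluted in fresh basal medium. Clouding within 24 to 48 hours will point to the source, though a clear tube only rules out fast growers. Your frozen digests can stay, unless you diluted them with the suspect medium.

Thursday can go ahead if you have mature inserts that never saw that bottle, look clean under the microscope and give their usual TEER. Otherwise, reseed from the healthy flask or a frozen vial and allow the usual differentiation time, about three weeks for Caco-2. Handle that flask first each day and watch it for a few days before relying on it.

Monday's two-hour readings are probably usable if they came before any contact with that bottle, but the recovery point needs repeating. I'd stay off pen/strep and split medium into 50 mL aliquots, so one slip only costs you one tube.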